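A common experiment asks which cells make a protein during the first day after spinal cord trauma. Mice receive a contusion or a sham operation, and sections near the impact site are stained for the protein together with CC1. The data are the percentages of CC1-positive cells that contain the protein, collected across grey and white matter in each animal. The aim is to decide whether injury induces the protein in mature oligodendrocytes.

Score grey and white matter separately, and require nuclear SOX10 alongside CC1 before calling any injured grey matter cell an oligodendrocyte. The reason lies in the denominator.

In shams, CC1 selects oligodendrocytes, so the measured rate is their baseline, S. By 24 hours after contusion, it can also select nearby grey matter neurons. Let those make up a fraction f of labelled cells, with positivity N, while true oligodendrocytes have positivity O. The injured rate becomes f × N + (1 − f) × O.

Subtracting the baseline leaves (O − S) + f × (N − O). Only the first term is oligodendrocyte induction. The second can create an increase by itself, and neither sham nor IgG controls expose it.

Support for this labelling is slender and supplies no value for f. Estimate it from CC1 and NeuN overlap at matched distances in both groups, checking for neuronal morphology because NeuN can fade. Then test induction per animal in confirmed oligodendrocytes. Lacking those markers, confine oligodendrocyte conclusions to white matter and report the grey matter cells as unresolved and possibly neuronal.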